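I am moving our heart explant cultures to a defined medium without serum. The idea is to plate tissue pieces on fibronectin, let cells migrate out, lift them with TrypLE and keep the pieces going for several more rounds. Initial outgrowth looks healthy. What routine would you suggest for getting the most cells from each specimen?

Build fresh fibronectin into every round. A few minutes of TrypLE appears enough to strip the coating, and you no longer have serum supplying replacement attachment proteins. With refeeding alone, productive tissue may yield very little because its cells clump or retreat.

After each collection, wash away the enzyme and apply 10 µg/mL fibronectin in saline for 30 minutes at 37°C before feeding. Alternatively, include 10 µg/mL in the fresh medium. The evidence is thin, so initially keep some dishes without added fibronectin and compare their second harvests with the rest.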